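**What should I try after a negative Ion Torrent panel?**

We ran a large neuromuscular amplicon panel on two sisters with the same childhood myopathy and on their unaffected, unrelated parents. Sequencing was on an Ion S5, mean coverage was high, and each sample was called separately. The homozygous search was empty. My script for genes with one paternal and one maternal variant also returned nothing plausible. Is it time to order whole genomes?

Ion Torrent estimates homopolymer length from signal size, which makes calls in and beside those runs error-prone even at high depth. Your script needs a correct call in each parent, so one carrier reported as reference would hide a gene that was detected perfectly well in both girls.

Rerun it on the sisters only. Take every gene on the panel where they share two or more rare heterozygous coding or splice-region variants. Add the parents afterward as annotation, favoring pairs with one variant from each side while keeping those with a variant found in neither.

At those unexplained sites, load the four alignments whatever the quality scores say, and compare depth, alternate counts, strands and adjacent indels. A parent with the daughters' read pattern probably transmitted the allele, whereas a weak amplicon tells you little. Load unrelated samples too, because this platform's artifacts recur. Exclude a pair only on clear read evidence, and confirm the rest in the family by Sanger sequencing with fresh primers.

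How often this finds the answer is not established. If it doesn't, genomes are reasonable, since deletions, off-panel genes and alleles missed in the sisters remain possible.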